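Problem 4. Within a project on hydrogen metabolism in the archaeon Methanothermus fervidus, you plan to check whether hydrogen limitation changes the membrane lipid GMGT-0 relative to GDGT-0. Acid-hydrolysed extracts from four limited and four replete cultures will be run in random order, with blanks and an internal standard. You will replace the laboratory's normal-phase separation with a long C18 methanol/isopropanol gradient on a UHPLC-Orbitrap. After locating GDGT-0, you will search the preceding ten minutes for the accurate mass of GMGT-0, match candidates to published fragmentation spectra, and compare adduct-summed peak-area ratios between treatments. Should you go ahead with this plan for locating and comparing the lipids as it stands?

The first concern is whether GMGT-0 will fall inside your window after the change of column. It elutes after GDGT-0 in normal phase, but the bridge between its chains should reduce hydrophobic contact with C18 and bring it out earlier. That agrees with my recollection of reversed-phase separations, although I cannot give the offset for your gradient. Little depends on ten minutes being right, since full-scan Orbitrap data can be searched more widely without another injection.

Accurate mass alone would be insufficient, because GDGT-1 and monounsaturated GDGT-0 share the formula of GMGT-0, and hydrogen limitation could change their abundance too. Your fragmentation step deals with this. Ordinary tetraethers can lose one biphytanyl chain to give fragments in the region of m/z 740, whereas the linked chains of GMGT-0 largely prevent that loss.

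The limited cultures may also yield less biomass or carry different polar headgroups. Taking a ratio within each extract cancels the amount of material, and acid hydrolysis removes the headgroups that would otherwise affect ionisation. Summing adducts reduces the effect of varying sodium or ammonium levels. The two core lipids may have different response factors, but a constant factor cancels in the fold change between treatments, provided the peaks are in the usual linear range. Treatment-specific ion suppression is conceivable, although these are hydrolysed extracts of one organism, and a long gradient separates such strongly retained lipids from most of the matrix. Random order and blanks cover drift and carryover, while the internal standard would reveal gross losses.

Four cultures per treatment could miss a subtle shift, which the interval around your estimate will make apparent. The risk of misidentifying the lipid or creating a false treatment difference is low, so go ahead as planned.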